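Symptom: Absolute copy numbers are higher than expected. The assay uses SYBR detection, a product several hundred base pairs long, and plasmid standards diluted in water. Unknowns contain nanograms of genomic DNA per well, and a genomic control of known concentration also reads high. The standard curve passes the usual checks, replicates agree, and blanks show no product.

Action: Suspect the standards. In long-amplicon assays, DNA-poor wells can amplify less efficiently, inflating sample estimates without spoiling the standard curve. Add non-target DNA lacking primer sites to the entire master mix at 0.05 ng/µL final, and rerun. Compare standards with samples using individual curves: after estimating each baseline, fit log10 fluorescence over four to six exponential cycles. Percent efficiency equals 100 × (10^slope − 1), and the groups should agree. Evidence is limited and some mixes do not respond, so test yours with and without the addition.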